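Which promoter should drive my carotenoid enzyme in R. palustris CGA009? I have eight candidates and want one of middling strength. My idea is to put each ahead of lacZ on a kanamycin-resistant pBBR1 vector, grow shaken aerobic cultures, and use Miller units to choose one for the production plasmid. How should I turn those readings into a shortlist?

Move the library to a gentamicin marker and select with 300 µg/mL gentamicin sulfate before you rank anything. Under kanamycin, aerobic CGA009 grows with less than one pBBR1-lacZ plasmid per chromosome. Your Miller units would mix promoter strength with plasmid loss, and a strong promoter could pass for a middling one. Gentamicin brings that reporter to between several and tens of copies, with severalfold more activity.

Because your fusions are new constructs, take three independent transformants of each through the real growth schedule. Use qPCR on their total DNA to find marker copies per chromosomal dxs copy, alongside wild type and gentamicin-marked pBBR1-mRFP. Shortlist from the fusions whose clones all carry several copies and give consistent activity. A value under one reveals poor maintenance without explaining it, so keep that fusion out of the ranking.

Maintenance depends on cargo, so a sound lacZ fusion does not certify the carotenoid plasmid. Build that with gentamicin resistance too, repeat the copy measurement, check enzyme expression, and start production once it passes.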